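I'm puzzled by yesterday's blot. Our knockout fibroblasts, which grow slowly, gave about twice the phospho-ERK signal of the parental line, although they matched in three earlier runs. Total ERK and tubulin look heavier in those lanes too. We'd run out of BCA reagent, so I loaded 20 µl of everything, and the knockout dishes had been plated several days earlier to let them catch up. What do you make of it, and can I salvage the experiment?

You most likely loaded more protein in the knockout lanes. Those dishes had extra days to grow, equal volumes don't correct for cell number, and total ERK and tubulin rose along with phospho-ERK. I'd still trust your three earlier runs.

To check, quantify an unsaturated exposure and divide phospho-ERK by total ERK in each lane. If the ratios match the parental line, this blot agrees with the others. Tubulin saturates easily, so Ponceau or another total protein stain is a better guide to how uneven the loading was.

If you have lysate left, measure it when the BCA arrives and rerun 10 to 20 µg per lane. If it's already in reducing sample buffer, which interferes with standard BCA, run a little on a Coomassie gel and adjust volumes by lane intensity. Include half and double loads of the parental sample to confirm that the signal is linear.

Should the ratio stay high, suspect the culture history before the genotype, since confluence and time since feeding both affect phospho-ERK. Reloading can't fix that, so repeat with both lines plated on the same day, seeding the knockouts more densely, and harvest at about 70 to 80% confluence at the same interval after a medium change.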